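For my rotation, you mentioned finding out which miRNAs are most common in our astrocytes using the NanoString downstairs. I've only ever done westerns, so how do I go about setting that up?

Start by asking whoever runs the NanoString to book a run and order the miRNA kit for our species. It counts barcoded probes for hundreds of miRNAs, twelve samples at a time, and they can walk you through the first run.

- Grow three or four independent cultures to similar confluence. One well of a six-well plate each is usually enough. Rinse with PBS before lysis, since serum carries miRNAs.
- Extract total RNA with a kit that retains small RNAs, such as miRNeasy. Use gloves and RNase-free filter tips, practice on a spare well, and store the RNA at −80 °C.
- Aim for at least 33 ng/µl, with both absorbance ratios near 2. The assay takes 100 ng in 3 µl, and leftover phenol or guanidine inhibits it.
- Allow two to three days for tag ligation, overnight hybridization at 65 °C and scanning.
- In nSolver, check the controls, drop miRNAs near background, and normalize to the top 100.

Treat the highest counts as a shortlist. Just as band intensities from different antibodies aren't comparable, each probe has its own efficiency, and an abundant miRNA can even be missed. To say which are most common, measure the top five to ten by RT-qPCR against synthetic RNA standard curves, so save some RNA. Check published astrocyte small RNA sequencing for candidates the panel missed, too.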